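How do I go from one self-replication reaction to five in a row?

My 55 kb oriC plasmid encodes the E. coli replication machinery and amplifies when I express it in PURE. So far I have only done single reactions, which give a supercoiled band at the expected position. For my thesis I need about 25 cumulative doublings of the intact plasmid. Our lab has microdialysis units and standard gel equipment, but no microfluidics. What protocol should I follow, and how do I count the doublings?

Your equipment may well be enough, provided you add dextran. If you simply passage your current reaction, smaller circles are likely to appear and outrun the full plasmid using its proteins. People often conclude that compartments are essential, but that assumes these parasites are present from the start or arise at an unchangeable rate. They probably form when large circles break and are religated, and crowding can suppress their appearance.

1. Check expression on the whole plasmid, since small reporters can conceal shortages. Supplement purified proteins in groups and then individually. Primase and single-stranded DNA-binding protein are likely limits, which you can relieve with codon optimization or translation-enhancing N-terminal tags.

2. Flank oriC with inward-facing ter sites, and include Tus, RecG, RecJ and exonucleases I, III and V. These curb aberrant replication but will not stop smaller circles by themselves.

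3. Most importantly, include 8% (w/v) dextran 200,000 in both reaction and outer buffer, from the first round onward. Use 50 pM plasmid in 10 µl against 150 µl, with a 6–8 kDa membrane. Shake for nine hours at 37°C. Keep a control without dextran going for three rounds or more, as differences can emerge late.

4. Dilute a sample fivefold into replication buffer containing supercoiling and repair enzymes and RNase A. After 15 minutes at 37°C, run it on 0.5% agarose beside a dilution series. Some linear DNA and signal in the wells are normal.

5. Divide full-length supercoiled output by input, and dilute the unpurified reaction by that factor into new mix. Sum log2(fold amplification) across rounds. Your target requires about 32-fold in each of five rounds.

6. Confirm that amplification holds and lower bands do not build up. Sequence the endpoint, because origin mutations can spread without changing size.

Gels can overlook rare deletions, and support is limited to one dextran condition over short series. Going much beyond your target could still require compartments.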